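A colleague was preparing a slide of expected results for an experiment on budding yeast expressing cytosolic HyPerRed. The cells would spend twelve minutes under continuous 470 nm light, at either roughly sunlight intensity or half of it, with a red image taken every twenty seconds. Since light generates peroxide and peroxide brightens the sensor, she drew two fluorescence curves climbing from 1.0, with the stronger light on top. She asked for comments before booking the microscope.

Both the direction and the order of the curves need changing. Blue light bleaches HyPerRed even though it emits red. Oxidation can at most roughly double its brightness, while bleaching accumulates throughout the exposure. Draw each raw curve flat at 1.0 for about two minutes and then falling, with the stronger light steeper and lower, although it makes more peroxide.

The experiment also needs cells expressing the peroxide-insensitive C199S variant, imaged at both intensities with identical settings and timing. Draw each C199S curve below its matching sensor curve, because peroxide appears as the sensor fading less.

To recover that signal, divide each cell's median fluorescence by its value before illumination to get f(t). Then calculate R(t) = f_sensor(t)/mean[f_C199S(t)], matching time and intensity. The rising curves belong in a separate panel showing R, where the stronger light should indeed be on top. R gives relative changes and assumes that both probes bleach alike.

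Evidence for the raw shape is limited, so she should measure the flat period and fading rate on her own microscope.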